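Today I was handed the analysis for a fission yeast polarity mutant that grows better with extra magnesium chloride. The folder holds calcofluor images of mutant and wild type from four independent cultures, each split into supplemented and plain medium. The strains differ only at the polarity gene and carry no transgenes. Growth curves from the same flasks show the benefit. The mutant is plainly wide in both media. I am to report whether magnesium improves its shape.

Before trusting a flat result, I ask whether something had already corrected the controls. That can happen when cells grow while expressing Lifeact-GFP, which alters actin dynamics and may partly normalise a mutant's shape. In that case I would need tagged and untagged cells side by side.

These strains carry no transgenes, so no reporter could have narrowed them. Magnesium is also not broken down, so there is no degrading enzyme to consider. The ordinary comparison is the right one.

I will measure width at the septum with the file names hidden and average within each culture. For each of the four pairs, I will subtract treated from untreated width, then report the mean difference and its 95% confidence interval beside the gap between mutant and wild type. Septum curvature, number and staining intensity get separate scores.

The growth benefit occurred in these very flasks. If the interval excludes meaningful narrowing and the other scores are unchanged, I will write that magnesium improves growth without measurably improving shape under these conditions.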